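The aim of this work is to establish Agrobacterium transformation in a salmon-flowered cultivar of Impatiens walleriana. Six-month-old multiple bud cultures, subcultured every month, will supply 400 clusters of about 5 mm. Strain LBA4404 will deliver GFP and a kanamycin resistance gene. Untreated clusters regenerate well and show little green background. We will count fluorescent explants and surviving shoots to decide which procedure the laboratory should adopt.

Our default will be six days of co-culture on almost dry paper. The familiar two to three days leave this tissue largely untransformed, and withholding moisture curbs the bacteria for up to ten days, allowing the longer contact it needs. Because support for this schedule is modest, two independent runs will each compare three, five, six, seven and nine days, with four dishes of ten clusters per duration.

Clusters will soak for 30 minutes in bacteria at OD600 0.5 in half-strength MS (30 g/L sucrose, 200 µM acetosyringone, pH 5.4). Once drained, they will rest in unlit 100 mm dishes at 24°C, on filter paper given about 40 µL of medium, with agar omitted. Selection will follow on 50 mg/L kanamycin plus 250 mg/L carbenicillin.

The primary outcome is the share of inoculated clusters expressing GFP four weeks after inoculation. Drying, browning and overgrowth will also be logged. We will select the shortest duration with near-maximal expression and healthy regeneration, preferring six days if seven is similar. Confirmed stable lines will be tallied separately, at one per starting cluster at most.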